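When deleting a domain from talin increases the amount of partner it captures, a hasty reader decides that the domain never bound that partner. It does bind. Talin folds back on itself, and the deletion possibly exposes other sites that outweigh the lost one. In general, a deletion's effect depends on how the retained parts constrain each other.

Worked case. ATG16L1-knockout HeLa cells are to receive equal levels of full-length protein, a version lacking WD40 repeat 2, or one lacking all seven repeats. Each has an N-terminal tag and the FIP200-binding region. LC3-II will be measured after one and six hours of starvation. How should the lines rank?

Ranking by length assumes that retained sequence is harmless, but it can inhibit, so a shorter protein may work better. Whereas talin's restraint seems built in, here the smaller cut would create it by breaking a closed propeller. Its activity would therefore be overpredicted.

Expect full-length first, whole-domain deletion second and repeat deletion last. The last can lose essentially all canonical lipidation and detectable FIP200 binding, possibly through obstruction or misfolding. The whole-domain mutant may respond at about six hours instead of one, and have knockout-like basal turnover. Since other laboratories find it largely normal, verify the ranking. Add 0, 3 and 12 hours, pair each sample with bafilomycin, and compare long-lived protein degradation in unstarved cells.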